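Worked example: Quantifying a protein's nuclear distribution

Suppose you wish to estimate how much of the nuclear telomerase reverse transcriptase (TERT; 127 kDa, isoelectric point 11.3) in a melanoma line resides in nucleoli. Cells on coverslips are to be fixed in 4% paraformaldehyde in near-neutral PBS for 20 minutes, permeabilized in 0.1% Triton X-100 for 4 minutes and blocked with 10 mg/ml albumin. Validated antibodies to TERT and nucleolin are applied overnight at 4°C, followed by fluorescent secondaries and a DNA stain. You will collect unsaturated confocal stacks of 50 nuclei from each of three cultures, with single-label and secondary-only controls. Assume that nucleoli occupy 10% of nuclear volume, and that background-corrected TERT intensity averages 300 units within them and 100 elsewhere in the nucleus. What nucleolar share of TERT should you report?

Let's begin with what the microscope measures, which is antibody bound to accessible TERT in each voxel. Mean intensity stands in for concentration, so we multiply by volume to get an amount. The nucleoli contribute 0.10 × 300 = 30, and the rest of the nucleus contributes 0.90 × 100 = 90.

What would we see if nucleoli held no TERT? They should appear as dark holes, partly filled by blur from their surroundings, and blur cannot make them three times brighter than those surroundings. Bleed-through from nucleolin or sticky secondary antibody could, but our single-label and secondary-only controls test for those. Cross-reaction by the primary is addressed by its validation.

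Could such a basic protein have moved onto nucleolar RNA during preparation? That is a fair concern when cells are permeabilized unfixed or merely precipitated with solvent. Here we crosslink for 20 minutes before adding detergent, and a large protein with many reactive side chains should be held well. Creating this enrichment from a uniform distribution would require moving about 15% of all nuclear TERT, and the isoelectric point alone gives us little reason to expect that.

Could the dense nucleolus instead hide some TERT from the antibody? If half the nucleolar epitopes were missed, the true share would be 40%. However, poor penetration is most troublesome for very abundant antigens, which consume antibody at the rim, whereas TERT is scarce and we incubate overnight. We can look for rim-only TERT staining in the stacks we already collect, but nothing given justifies a correction.

We should therefore report that about 25% of nuclear TERT is nucleolar, as measured by immunofluorescence, from 30/(30 + 90). That corresponds to a threefold higher concentration in nucleoli than in the rest of the nucleus, which still holds the other 75%.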